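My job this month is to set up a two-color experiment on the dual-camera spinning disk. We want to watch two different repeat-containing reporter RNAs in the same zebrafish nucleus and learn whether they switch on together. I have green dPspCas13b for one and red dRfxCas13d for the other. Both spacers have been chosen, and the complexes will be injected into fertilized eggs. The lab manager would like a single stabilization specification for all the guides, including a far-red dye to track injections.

A single specification won't work if it names the same numbered end for both guides. Each protein has to recognize its own direct repeat, and these repeats sit at opposite ends. Cy3 on the PspCas13b repeat can wipe out labeling, and I have no reason to trust another dye there. A dead guide would make one reporter look silent. Modifying both ends, in the Cas9 manner, would touch both repeats.

First, I will mark the free spacer end on each design. The PspCas13b guide has its spacer first, so its chemistry goes at 5′. The RfxCas13d guide has its spacer last, so its chemistry goes at 3′.

Second, I will request 2′-O-methyl phosphorothioate on the three outermost spacer nucleotides of each, with an explicit instruction to leave the repeats unmodified. One injection tracer is enough, so only the PspCas13b guide gets the dye, coupled as an NHS ester to a 5′ amino linker. Both guides get HPLC purification.

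Third, I will assemble the complexes separately, starting with 5.6 µM dPspCas13b and 8.4 µM guide, and trying the same for dRfxCas13d. I will inject about 1 nL at the one-cell stage, with reporter plasmid at 50 ng/µL.

Fourth, I will test each complex alone against unmodified and non-targeting guides. The evidence on repeat damage is slim, and Cy3's benefit on the spacer may not carry over to my far-red dye, so I will include a dye-free protected version too.

Fifth, I will tune the doses by signal-to-noise. More dPspCas13b tends to add background, while more dRfxCas13d can help.

Finally, I will combine the complexes, check for cross-labeling in single-reporter embryos, and confirm spots by single-molecule FISH. Onset times will come from nuclear puncta in the two protein channels, with nucleolar aggregates excluded. Far-red fluorescence tells me only that the injection arrived.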